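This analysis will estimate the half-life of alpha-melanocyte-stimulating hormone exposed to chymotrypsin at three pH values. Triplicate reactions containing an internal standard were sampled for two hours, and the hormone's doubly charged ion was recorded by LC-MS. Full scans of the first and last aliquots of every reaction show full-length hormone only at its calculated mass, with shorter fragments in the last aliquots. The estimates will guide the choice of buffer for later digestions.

A peptide that gains oxygen leaves its monitored mass channel even though it has not been cleaved. Where such forms accumulate, their areas have to be added to the unmodified area to avoid overstating proteolysis. This hormone contains methionine, so it could be affected. However, the scans show no full-length forms at 16 or 32 Da above the calculated mass. Because they include the final aliquots of the enzyme-containing reactions, they also cover any oxidation associated with the enzyme preparation. The unmodified ion alone will therefore be used.

For each aliquot, the hormone area will be divided by the internal standard area and expressed as a percentage of that reaction's starting ratio. Each replicate will be fitted to P(t) = 100 × exp(−kt), and its half-life will be calculated as 0.693/k. Residuals will be inspected for departures from first-order decay. We will report the mean and standard deviation at each pH, citing the fragments as evidence that the decline reflects cleavage.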